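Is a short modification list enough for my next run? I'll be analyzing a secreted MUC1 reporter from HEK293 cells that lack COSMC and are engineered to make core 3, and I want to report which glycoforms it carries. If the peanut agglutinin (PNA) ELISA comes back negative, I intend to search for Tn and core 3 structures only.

Your report would exclude core 1 without having looked. In this very system, MS finds minor glycopeptides assigned as core 1 that PNA ELISA appears to miss. Outcomes differ among labs, so check your preparation by adding Hex1HexNAc1 (365.1322 Da) to your serine and threonine modifications. Use electron-transfer fragmentation to pin it to one residue, because galactosylated core 3 weighs the same as core 1 plus a separate Tn. For material that must lack core 1, an MS-verified C1GALT1-knockout product is a workable choice. For this run, lengthen the list.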